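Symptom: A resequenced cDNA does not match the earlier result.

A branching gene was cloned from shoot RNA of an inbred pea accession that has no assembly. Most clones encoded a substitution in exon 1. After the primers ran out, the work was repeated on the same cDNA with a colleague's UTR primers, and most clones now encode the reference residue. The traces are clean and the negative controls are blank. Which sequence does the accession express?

Likely cause: It may express both. Duplicated first exons can splice onto common downstream exons, and differences between their 5′ UTRs can make each forward primer favor a different transcript. Neither majority establishes abundance, and picking more colonies will not remove the bias.

Remedy:

1. Inspect the reference for additional first exons, looking many kilobases upstream.
2. Set up separate reactions with two non-overlapping 5′ UTR primers and one shared 3′ UTR primer, using the same tissue.
3. Clone products of all sizes and read about twelve clones per reaction. Sort them by UTR and coding sequence together. A variant tied to its own UTR suggests another copy.
4. Sequence this accession's genomic locus, including the upstream region. Match each transcript to a copy or allele, and report all confirmed forms.
5. If you need the predominant form, perform 5′ RACE from a shared exon.

Prevention: Start every accession with two forward primers, even when one works well. A single primer may give no warning, although two can still overlook a very divergent copy.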